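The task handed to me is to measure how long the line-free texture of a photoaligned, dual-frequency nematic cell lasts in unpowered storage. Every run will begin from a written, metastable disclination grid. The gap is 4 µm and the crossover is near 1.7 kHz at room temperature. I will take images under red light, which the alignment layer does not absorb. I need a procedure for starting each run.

Most people would ask whether repeated imaging rewrites the alignment, but the layer cannot respond to light it doesn't absorb. My concern is starting a lifetime clock on a state that I have only just forced into being. If the previous state sits behind an energy barrier, it can seem gone under the forcing and yet recover, probably from traces left in place. Failed preparation then masquerades as decay.

Here I would be tempted to use a low frequency, see the director stand upright, and call that time zero. Any returning grid would be scored as spontaneous formation, and I would report too short a lifetime for a texture I had never fully prepared. Very long holds might work, but that is unsettled.

So each run needs a step that attacks the lines themselves. Driving near crossover does so by exciting strong director fluctuations, although nobody has established why. I will confirm the crossover at the day's temperature, then sweep downward at 8 Vrms from 5 kHz to 1 kHz over tens of seconds. Surviving lines will mean a slower sweep or a little more voltage. After holding at 1 kHz until the cell is mostly vertical and line-free, I will switch off, and accept the run only if the relaxed cell shows no periodic patches without polarizers.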